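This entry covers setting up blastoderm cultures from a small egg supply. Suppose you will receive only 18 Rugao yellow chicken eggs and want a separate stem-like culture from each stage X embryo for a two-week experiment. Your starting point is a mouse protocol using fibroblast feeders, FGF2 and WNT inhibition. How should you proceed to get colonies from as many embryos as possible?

The share of embryos that give colonies depends heavily on the feeder. It is about a tenth on primary mouse embryonic fibroblasts (MEFs), and most or all on the STO line. The mechanism is unknown, but adding a second WNT inhibitor does not repair the loss on MEFs.

Obtain STO before the eggs arrive. Expose the cells to 10 µg/mL mitomycin C for two hours, wash and freeze them, then thaw them onto 0.1% gelatin one day before dissection. Give each dissociated area pellucida one well of a 24-well plate. Feed with avian knockout serum replacement medium plus 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2.

If passaging is poor, check the FGF2, since 10 or 20 ng/mL makes it worse. Slowing and differentiation after about six passages are normal, so finish before then.

If you would like to use MEFs later, split pooled spare embryo cells between both feeders at matched live feeder density, and confirm after two to three days that both work well. Put these 18 embryos on STO.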